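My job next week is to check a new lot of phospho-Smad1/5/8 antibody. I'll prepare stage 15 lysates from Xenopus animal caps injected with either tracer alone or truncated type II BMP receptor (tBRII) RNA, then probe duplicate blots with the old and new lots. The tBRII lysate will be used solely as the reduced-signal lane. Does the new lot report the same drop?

I know tBRII also cuts Activin/Nodal signaling in caps. If I were attributing a cell fate to BMP loss, I'd need to blot both phospho-Smads. Here I only need a lysate with less phospho-Smad1/5/8, and tBRII supplies that whatever happens to Smad2. At 500 pg per cell, I expect roughly half the control signal. Outcomes vary from lab to lab, but the old lot will confirm my actual drop. I'll load equal protein, run the blots as planned and pass the new lot if it matches.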